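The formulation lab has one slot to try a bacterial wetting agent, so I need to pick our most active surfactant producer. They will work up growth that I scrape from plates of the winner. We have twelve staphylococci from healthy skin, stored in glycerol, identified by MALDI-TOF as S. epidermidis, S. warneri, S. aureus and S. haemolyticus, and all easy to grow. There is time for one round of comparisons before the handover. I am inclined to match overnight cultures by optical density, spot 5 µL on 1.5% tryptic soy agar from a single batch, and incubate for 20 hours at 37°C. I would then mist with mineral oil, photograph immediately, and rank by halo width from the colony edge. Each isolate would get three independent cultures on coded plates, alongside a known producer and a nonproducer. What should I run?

The winner has to deliver wetting activity in the material I scrape off. An oil halo reports something slightly different, namely surfactant that has left the colony and travelled across the agar. For the best producer to give the widest ring, its product must move about as freely as everyone else's, and I have no grounds for believing that.

The likely surfactants in staphylococci are phenol-soluble modulins, amphipathic peptides that tend to aggregate and stick to cells and surfaces, in mixtures that differ between species. A strong producer could keep most of its activity in the colony and show little halo, while a weaker one with a more mobile product wins. I don't know how badly this would scramble the order, but it would favor exactly the material my scraper leaves behind. The known producer would show only that the misting worked.

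Unequal inocula, agar variation and reading bias are already covered by density matching, one batch of plates and coding. Poor growth is unlikely with these isolates, and 1.5% agar should restrain colony spreading. Testing broth supernatants would avoid the migration problem, but production in liquid may not match the plate growth I am handing over.

I will keep the plates, three cultures, coding and controls, but replace misting with a direct test of scraped growth, spotting enough to weigh. I will suspend each harvest in water at equal wet mass per volume, vortex identically, and photograph 10 µL drops of a twofold dilution series on Parafilm after a fixed interval. The isolate that still spreads more than the nonproducer at the greatest dilution wins, with drop diameter breaking ties. Because these peptides can damage human cells and the winner could be S. aureus, I will confirm beforehand that the formulation lab can handle live, potentially cytolytic material at containment level 2, and rank only isolates they can accept.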